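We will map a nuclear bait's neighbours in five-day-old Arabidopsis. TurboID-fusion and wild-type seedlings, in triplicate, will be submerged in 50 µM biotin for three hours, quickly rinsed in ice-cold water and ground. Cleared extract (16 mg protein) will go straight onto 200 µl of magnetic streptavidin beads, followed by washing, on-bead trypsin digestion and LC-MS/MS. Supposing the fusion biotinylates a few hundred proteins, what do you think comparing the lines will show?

Let's follow the biotin, because streptavidin binds the free vitamin at least as readily as it binds a labelled protein. We soak the seedlings for three hours, during which they take it up. A quick cold rinse removes the surface liquid but little of what is inside. Grinding releases that pool, and clearing the extract leaves it in solution.

Is there enough to matter? For 16 mg of protein we need roughly one to three grams of seedlings. If their water reaches the bath concentration, we carry about 50 to 150 nmol of biotin, and active uptake could add more. Our 200 µl of typical magnetic beads binds roughly 1 to 5 nmol. Even at a tenth of the bath concentration, we would match or exceed that capacity. Ligation consumes very little of the pool, and free biotin diffuses faster than proteins and binds essentially irreversibly, so the beads will be largely blocked.

We should therefore expect the two lines to look much alike, dominated by sticky abundant proteins and streptavidin peptides. The bait and a few heavily labelled proteins might emerge, but most of the few hundred will be missed, even if a blot of the input shows excellent labelling.

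To recover them, we should pass each cleared extract through a desalting column, such as a PD-10, before adding beads. We can then titrate the beads and blot input, unbound and bound fractions with streptavidin to confirm capture before committing to mass spectrometry.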